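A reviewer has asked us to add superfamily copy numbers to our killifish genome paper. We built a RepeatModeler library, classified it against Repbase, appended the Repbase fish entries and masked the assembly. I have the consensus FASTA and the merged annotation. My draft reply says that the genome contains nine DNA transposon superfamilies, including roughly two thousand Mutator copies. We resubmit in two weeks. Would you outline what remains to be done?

Hold that sentence until you know whether the families called Mutator encode a Mutator transposase. Both halves of your library take their names from Repbase, whose zebrafish Mutator entries have lacked that evidence. An inherited error could account for all two thousand copies and one of your nine superfamilies.

In the first week, make six-frame translations of the contributing consensuses, starting with Mutator. Compare them with well-established transposases from across that superfamily and others, particularly hAT and P, leaving out the questioned entries. Then use MUSCLE to fit them onto a curated catalytic domain alignment. Membership depends on the D, D and E residues and adjacent motifs lining up. Inverted repeats or a zinc finger cannot settle it. Check that withheld, divergent family members pass your test.

In the second week, look for missed families with tBLASTn and apply the same standard. Recount using supported families and any nonautonomous partners sharing their termini and target site duplications.

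Should no Mutator family survive, tell the reviewer "none confirmed", footnote the original number, and explain that degraded elements cannot be excluded. If time runs out, call the number unverified.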